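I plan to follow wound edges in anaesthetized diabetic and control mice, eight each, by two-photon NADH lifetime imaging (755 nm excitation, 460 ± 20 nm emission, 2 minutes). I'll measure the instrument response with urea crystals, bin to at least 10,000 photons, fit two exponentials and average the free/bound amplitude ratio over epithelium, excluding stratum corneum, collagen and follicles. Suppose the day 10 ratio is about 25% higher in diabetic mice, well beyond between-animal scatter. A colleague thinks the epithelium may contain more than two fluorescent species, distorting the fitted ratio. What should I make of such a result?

The two fitted components are already averages over several species. Free NADH decays in roughly 0.4 ns, while bound NADH and NADPH span roughly 1 to 4 ns depending on the protein. Your colleague is therefore right that more than two species are present, but the fast and slow groups are well separated, and 10,000 photons with a measured instrument response is enough to estimate their balance reproducibly.

Compressing the slow group into one lifetime biases the absolute ratio somewhat, in much the same way in both groups of mice. To manufacture a 25% difference, another emitter would have to be both substantial and unequally represented. The candidates are poorly placed to do that here. Your 440 to 480 nm window rejects most flavin emission and the collagen second harmonic near 378 nm. Your masks remove the strongest keratin fluorescence, in stratum corneum and follicles. Glycation products do increase in diabetes, but accumulate mainly in long-lived collagen, which you exclude, and little in newly formed epithelium. The remaining signal should be dominated by NAD(P)H, and a third exponential at this photon count would mostly add noise.

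I would accept the result as a real shift toward free NAD(P)H in diabetic wound-edge epithelium at day 10. It is consistent with those keratinocytes remaining more glycolytic while controls return toward oxidative metabolism as they heal. Keep the two-component fit and report the roughly 25% higher free/bound amplitude ratio.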